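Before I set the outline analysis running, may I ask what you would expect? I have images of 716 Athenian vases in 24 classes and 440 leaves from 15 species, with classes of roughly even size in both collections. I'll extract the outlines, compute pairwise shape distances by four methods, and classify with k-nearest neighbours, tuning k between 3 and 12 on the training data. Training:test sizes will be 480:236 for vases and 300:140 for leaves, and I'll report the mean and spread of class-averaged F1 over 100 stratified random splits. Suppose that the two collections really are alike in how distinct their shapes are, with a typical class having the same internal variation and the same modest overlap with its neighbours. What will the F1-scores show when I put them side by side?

Let's follow a specimen through. Its image becomes an outline, losing colour and texture, and the outline becomes a set of distances. We are supposing that the shapes are equally distinct, so neither collection starts ahead, although individual distance methods may favour different features.

Next comes the split, where 480 training vases against 300 leaves looks like an advantage. But the vote depends on nearby examples of each class, and 480/24 and 300/15 both give 20 per class. The same range of k therefore suits both.

Then we ask where a misclassified specimen goes. A vase has 23 wrong classes available and a leaf has 14, which would matter if we were close to guessing. With modest overlap, though, errors go to neighbouring classes, and we have made that overlap equal. Extra distant classes attract almost no votes. Finally, class averaging gives each class equal weight, with about nine or ten test specimens apiece.

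We should therefore see similar mean F1-scores, probably within a few points for a given method. The leaf scores should vary somewhat more across splits, by roughly √(236/140), or 1.3 times, because their test set is smaller. The side-by-side comparison is fair as planned.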